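Six hours after replating, MC3T3-E1 bone precursor cells show a stress signal, Xbp1 splicing, without receiving any drug. Leaving out trypsin does not prevent it. The signal tracks spreading on the new dish, possibly through membrane tension, so even untreated controls are not at rest.

T cells from the membrane around the mouse brain reportedly survive chemical stimulation less well if the tissue has already been digested, perhaps because digestion weakens them. Both examples show a preparatory step leaving its mark on the result.

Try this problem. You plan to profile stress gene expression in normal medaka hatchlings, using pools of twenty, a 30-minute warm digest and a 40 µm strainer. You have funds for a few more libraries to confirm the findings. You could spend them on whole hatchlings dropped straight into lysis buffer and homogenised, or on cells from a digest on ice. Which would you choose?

Ask whether the confirming sample also gives cells time to react to handling. If so, it may reproduce an artefact faithfully.

| Case | Handling | Error |
|---|---|---|
| Bone precursors | Replating, even without trypsin | Resting stress reads high |
| T cells | Digestion before stimulation | Survival reads low |
| Medaka | Digestion, even on ice | Native stress expression may read high |

The whole hatchlings are the better baseline, although their mix of cells differs. Cold digestion of zebrafish larvae still evokes heat shock transcription and a response of its own. Medaka need checking, but equal warm and cold counts cannot be assumed to describe the intact fish.

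Waiting or reordering steps helps in the first two cases. Here you need to identify when the RNA was made:

- Digest with 10 mM 4-thiouridine in darkness, keeping an unlabelled digest for background.
- Label intact hatchlings for the same 30 minutes, then homogenise them.
- Alkylate with iodoacetamide and count T-to-C conversions.
- Attribute strong labelling found only in digests to the preparation.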